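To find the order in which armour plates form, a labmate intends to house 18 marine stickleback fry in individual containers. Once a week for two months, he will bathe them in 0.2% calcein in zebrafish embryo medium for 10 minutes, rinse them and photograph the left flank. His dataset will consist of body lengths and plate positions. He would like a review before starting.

Restaining young sticklebacks deserves a second look when the dye is DASPEI, because neuromast labelling then loses reliability. That effect is thinly documented and inconsistent from lab to lab, so DASPEI users should test it against stage-matched siblings getting a first dose. His fish receive only calcein, however, and he is scoring only bone. Weekly calcein over about two months works for watching successive plates appear in an individual marine fish. He needs no additional cohort or dye comparison, and should follow the same 18 fry as intended.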